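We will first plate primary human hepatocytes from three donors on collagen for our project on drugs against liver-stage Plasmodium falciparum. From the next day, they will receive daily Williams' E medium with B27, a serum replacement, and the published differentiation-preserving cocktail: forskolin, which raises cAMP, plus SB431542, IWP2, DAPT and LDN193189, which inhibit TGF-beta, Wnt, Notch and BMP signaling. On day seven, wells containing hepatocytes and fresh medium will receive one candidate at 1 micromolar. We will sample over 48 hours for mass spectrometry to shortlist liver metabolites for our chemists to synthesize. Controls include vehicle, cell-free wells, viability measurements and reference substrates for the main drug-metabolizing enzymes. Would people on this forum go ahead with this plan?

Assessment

The aim is a shortlist of metabolites worth synthesizing, so I care more about which products appear than about their exact rates of formation. Will the cells still metabolize drugs on day seven? Hepatocytes in ordinary culture lose much of their cytochrome P450 activity within days, but the cocktail is there to prevent that decline, and the reference substrates will show whether it succeeded for each donor.

Could the cocktail itself distort metabolism? Forskolin can induce CYP3A4, and the inhibitors might compete with a candidate present at only 1 micromolar. Induction increases the amount of an enzyme, while competition lowers its effective activity. Both would mainly shift the proportions of products that human liver enzymes already make. Strong inhibition could hide a route, but it should also suppress the corresponding reference reaction, so the plan would expose that for the main enzymes.

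Might the mass spectrometer mistake the additives, or their metabolites, for products of the candidate? Vehicle wells contain the same cells and cocktail, so those signals will appear there too. Chemical breakdown of the candidate will appear in the cell-free wells. A peak that requires both cells and candidate, and develops over time, is therefore a credible metabolite.

Will enough product accumulate? Albumin in B27 can bind a greasy drug and slow its turnover. Still, converting just one percent of 1 micromolar gives 10 nanomolar, which is commonly detectable, and 48 hours gives slow reactions time to contribute. Sampling along the way should catch early products that are later consumed, while the viability measurements will reveal whether low turnover merely reflects dying cells.

I would go ahead as planned. I am fairly confident that three donors and these controls will give the chemists a sound shortlist, because the plausible distortions either affect amounts more than identities or would show up in measurements already included.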